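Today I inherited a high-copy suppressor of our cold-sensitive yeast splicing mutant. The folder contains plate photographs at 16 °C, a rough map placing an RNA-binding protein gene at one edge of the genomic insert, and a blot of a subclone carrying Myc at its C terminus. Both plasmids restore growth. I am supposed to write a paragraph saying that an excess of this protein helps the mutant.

First I must test the whole gene without a tag. I'll clone it from wild-type DNA into the library vector, keeping its promoter, stop codon and 3′ UTR, and spot it at 16 °C beside both rescuing plasmids and empty vector. Meanwhile, I'll sequence and translate across the insert's boundaries, because a gene at the edge may acquire residues from the vector. Myc could mimic that altered ending and give false confirmation, however good the blot looks. My paragraph can credit excess normal protein once the untagged gene rescues similarly.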